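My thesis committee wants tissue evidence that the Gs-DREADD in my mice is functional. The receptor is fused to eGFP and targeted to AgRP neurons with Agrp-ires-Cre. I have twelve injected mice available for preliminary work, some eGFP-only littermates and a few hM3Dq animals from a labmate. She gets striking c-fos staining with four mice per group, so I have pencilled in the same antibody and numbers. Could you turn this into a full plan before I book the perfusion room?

Change your primary stain to phosphorylated CREB (pCREB). In AgRP neurons, Gs activation can phosphorylate CREB and promote feeding for days while c-fos stays near baseline, even though CREB helps regulate Fos. Your labmate's Gq receptor induces c-fos without detectably raising pCREB. Copying her design could leave you expecting tens of percentage points where the difference is almost nothing.

1. Split your twelve mice between saline and CNO at 1 mg/kg intraperitoneally. Inject early in the light phase, with animals freely fed, because fasting itself elevates pCREB. Perfuse at two hours.
2. Give CNO to eGFP-only littermates to reveal effects of the drug alone, and to the hM3Dq mice to prove that the c-fos stain works. Fast separate littermates for 20 hours as your pCREB positive control.
3. Stain for pCREB and, on adjacent sections, c-fos. Use an anti-GFP antibody throughout, since functional amounts of receptor may not fluoresce visibly.
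4. Score each mouse blind as 100 × (pCREB and GFP double-positive cells) / (all GFP-positive cells). Treat c-fos as secondary, and drop no animal for lacking it.
5. Take the pCREB difference Δ and between-mouse standard deviation σ from this pilot. The definitive experiment needs roughly 16(σ/Δ)² + 1 mice per group for 80% power at two-sided α = 0.05. If σ were three quarters of Δ, that would mean ten.
6. Seek confirmation in additional mice. Expect hypothalamic Agrp mRNA to rise two- to threefold at two hours, Klf4 to rise by about half and Npy to barely move. Track intake for 72 hours, for which 1 μg of intracerebroventricular CNO tends to be more dependable than intraperitoneal dosing.

Tell your committee that this marker pattern rests on little evidence and may differ at other times or expression levels. Call c-fos unchanged only if the confidence interval for its difference fits inside a margin you set beforehand.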